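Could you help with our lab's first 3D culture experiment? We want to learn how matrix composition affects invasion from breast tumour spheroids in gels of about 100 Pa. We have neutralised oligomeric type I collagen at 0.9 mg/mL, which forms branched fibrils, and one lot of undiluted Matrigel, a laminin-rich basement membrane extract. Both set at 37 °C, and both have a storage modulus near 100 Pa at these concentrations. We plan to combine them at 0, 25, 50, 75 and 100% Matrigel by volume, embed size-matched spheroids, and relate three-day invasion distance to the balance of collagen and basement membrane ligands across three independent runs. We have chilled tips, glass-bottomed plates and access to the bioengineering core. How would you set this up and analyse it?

Start with what ends up in each tube. Your five mixtures contain 0.9, 0.68, 0.45, 0.23 and 0 mg/mL collagen, and every addition of collagen also dilutes the Matrigel. On warming, they assemble into largely separate networks, so each mixed gel contains two networks that are both thinner than those you measured at 100 Pa.

Would their contributions still add up to 100 Pa? That requires stiffness to be proportional to concentration, whereas these gels are known to stiffen roughly with its square or more steeply. At half strength, each might contribute 25 Pa or less, giving about 50 Pa together. Interactions between the networks could compensate, so that figure is uncertain, but I think a soft middle of the series is likely.

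Now add a spheroid. In a weak, slowly setting mixture it may sink to the glass, where spreading looks like invasion. If it stays suspended, its cells meet different resistance and traction. A peak or dip at 50% could therefore look like a ligand effect while being mechanical. Size matching and a single Matrigel lot deal with starting size and lot variation, but three runs would simply reproduce this problem.

I would therefore have the core measure all five formulations by rheometry after setting at 37 °C, before you commit spheroids. Wherever they are soft, use a more concentrated collagen stock to raise the final collagen until they reach about 100 Pa, keeping the Matrigel fractions, pH and salt fixed. Then embed the spheroids over a thin, already set layer of the same formulation to keep them off the glass.

Image about ten spheroids per condition across several wells on days zero and three, and measure invasion beyond the starting boundary blind to condition. Analyse formulation as a category, with run as a block and run means as your replicates.

Go ahead with that adjusted series, reporting actual protein concentrations and moduli. Because pore size and fibril structure change along with the ligands, read the outcome as an effect of matrix composition at matched stiffness.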